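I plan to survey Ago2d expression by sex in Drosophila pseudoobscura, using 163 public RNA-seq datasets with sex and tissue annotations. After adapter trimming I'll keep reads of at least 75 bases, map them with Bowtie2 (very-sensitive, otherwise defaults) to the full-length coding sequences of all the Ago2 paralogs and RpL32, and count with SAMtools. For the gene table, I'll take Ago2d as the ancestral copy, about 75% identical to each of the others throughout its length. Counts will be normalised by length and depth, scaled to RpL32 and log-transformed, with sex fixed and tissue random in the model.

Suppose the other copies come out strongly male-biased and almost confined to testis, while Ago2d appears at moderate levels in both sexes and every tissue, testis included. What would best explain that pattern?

The detail to notice is that several paralogs are being counted with short reads, and Bowtie2 by default reports one placement even when a read fits more than one sequence. Reads from highly expressed copies could in principle be credited to Ago2d, making it look active where it is silent.

That would require stretches of near identity about as long as a read. Ago2d differs from each other copy at about a quarter of its positions throughout, so a 75-base read from another paralog would carry roughly 19 mismatches against it. Bowtie2's default end-to-end threshold allows only about seven high-quality mismatches at that length, and the very-sensitive setting searches harder without relaxing that threshold. Each read's true source is also in the reference and will give a nearly perfect match, so it would win even in a somewhat more conserved stretch. Misassignment to Ago2d should be negligible.

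The pattern itself agrees. Stray reads would follow the expression of their source, making Ago2d look male-biased and concentrated in testis. Copies that are nearly silent in females and somatic tissues cannot supply a moderate signal in those samples. Within testis, where they are abundant, the sequence divergence keeps their reads separate.

The best explanation is therefore that Ago2d really is expressed in both sexes and across tissues, including testis, while the other copies have become specialised for testis expression. This fits the ancestral copy retaining the broad somatic role of Ago2, which includes antiviral RNA interference, and the duplicates taking on male germline roles. The survey supports that division in expression, with the particular functions remaining an inference from it.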